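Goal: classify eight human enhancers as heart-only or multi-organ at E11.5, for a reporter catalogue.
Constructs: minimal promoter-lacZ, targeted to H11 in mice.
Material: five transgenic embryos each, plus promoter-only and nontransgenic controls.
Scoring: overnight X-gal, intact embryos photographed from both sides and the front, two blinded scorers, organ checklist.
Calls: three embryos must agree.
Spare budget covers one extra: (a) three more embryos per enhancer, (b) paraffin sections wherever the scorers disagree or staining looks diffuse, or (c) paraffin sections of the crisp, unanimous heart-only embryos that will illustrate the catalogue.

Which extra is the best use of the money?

Targeting to H11 removes most of the position effects that make randomly integrated reporters vary, so five embryos with three required to agree should usually establish a reproducible pattern. Promoter-only and nontransgenic embryos cover background from the construct and endogenous galactosidase. Three more embryos might rescue a borderline enhancer, but they would be viewed in the same way and share any blind spot of the first five.

That blind spot matters because the two labels need different evidence. Multi-organ requires seeing stain in a second organ, whereas heart-only requires its absence everywhere else. An intact, fixed E11.5 embryo is fairly opaque, and the lung buds, foregut and upper liver lie behind or against the heart. A strongly blue heart can conceal a small domain there, or make stain in adjacent tissue look cardiac. Three camera angles do not expose the interior, and a checklist cannot distinguish an unstained organ from an unseen one. Both blinded scorers could therefore agree on all five embryos, with clean controls, and still be wrong.

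Sectioning disputed or diffuse cases has real value, since it would locate staining that is hard to assign. But those cases have already declared their uncertainty and can be marked as unresolved, while an isolated disagreement may not change a call at all. The crisp heart-only cases would enter the catalogue unquestioned, and users would choose precisely those enhancers when they need cardiac specificity. Option (b) would never examine them. Sections cannot reveal expression where substrate failed to reach, but overnight X-gal generally penetrates adequately at this stage, and the product survives careful paraffin processing.

Spend the money on (c), cutting serial sections through the embryos after their catalogue photographs are taken. Where stain outside the heart recurs in three embryos, reclassify the enhancer as multi-organ; where it appears in fewer, mark the call as unresolved. Where the other organs are clear, keep the heart-only label.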